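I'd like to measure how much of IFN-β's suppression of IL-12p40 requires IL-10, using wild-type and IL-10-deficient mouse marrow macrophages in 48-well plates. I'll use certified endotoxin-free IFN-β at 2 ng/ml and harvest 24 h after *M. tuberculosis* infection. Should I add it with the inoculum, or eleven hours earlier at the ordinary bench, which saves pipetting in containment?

Endotoxin is the usual concern with a recombinant cytokine, but your certified stock deals with that.

Your options also differ in which message the cells hear first. Something that restrains a response already starting can, when delivered beforehand, prepare cells to respond harder. That is probably what IFN-β does to macrophages still awaiting bacteria. With the bench option, expect wild-type p40 to climb, leaving you comparing genotypes without the suppression you meant to explain.

Add it with the inoculum. Near infection, IFN-β lowers p40 and TNF-α, whereas on the modest evidence available, 8–12 h of pretreatment raises both while still increasing IL-10. The schedules therefore answer different questions.

Give each genotype its own untreated infected wells and compare percentage changes, because IL-10 deficiency lifts the baseline. With simultaneous addition, expect to lose roughly two thirds of the p40 in wild-type cells and about a quarter in the deficient ones.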